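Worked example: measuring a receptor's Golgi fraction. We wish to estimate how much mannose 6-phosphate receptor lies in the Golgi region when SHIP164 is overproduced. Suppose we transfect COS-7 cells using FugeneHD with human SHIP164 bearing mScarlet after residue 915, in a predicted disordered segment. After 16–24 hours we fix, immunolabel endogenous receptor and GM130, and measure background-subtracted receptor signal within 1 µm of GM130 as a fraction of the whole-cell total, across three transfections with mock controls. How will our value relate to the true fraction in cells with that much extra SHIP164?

We detect endogenous receptor by antibody, and dividing by the whole-cell signal cancels differences in overall staining. Could the tag itself move the receptor? It would have to disrupt SHIP164's folding or stick vesicles together. However, mScarlet is an engineered monomer with little tendency to cross-link membranes, and a disordered segment can usually accommodate it without disturbing the folded core. Neither effect is likely, so a shift from the mock value is reasonably attributed to extra SHIP164. Our value should approximate the true Golgi-region fraction at that expression level, within ordinary imaging error and the variation among transfections.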